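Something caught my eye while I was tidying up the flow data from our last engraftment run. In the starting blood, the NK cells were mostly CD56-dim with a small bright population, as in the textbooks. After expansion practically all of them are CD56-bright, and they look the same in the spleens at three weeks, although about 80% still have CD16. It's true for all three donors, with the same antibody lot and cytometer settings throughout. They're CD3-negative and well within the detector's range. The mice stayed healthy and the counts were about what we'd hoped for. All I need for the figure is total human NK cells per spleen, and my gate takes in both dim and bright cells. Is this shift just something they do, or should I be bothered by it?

It's just something they do, and I wouldn't be bothered. NK cells upregulate CD56 when activated and expanded with IL-2, IL-15 or feeders, so cells that started out dim become bright. They commonly stay that way in mice, particularly with continued cytokine support.

The textbook dim and bright categories describe resting blood and don't carry over well to cultured cells. Classical bright cells have little or no CD16, so your 80% CD16 positivity fits ordinary activated, expanded NK cells. CD56 intensity alone can't tell you which starting subset they came from, but your figure doesn't depend on that.

Since your gate includes both populations, the counts stand and no extra experiment is needed. Plot them as total human NK cells per spleen, defined as CD3-negative and CD56-positive, and avoid calling them the CD56-bright subset. If you show representative plots, a line in the legend noting that CD56 increased with expansion will cover it.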